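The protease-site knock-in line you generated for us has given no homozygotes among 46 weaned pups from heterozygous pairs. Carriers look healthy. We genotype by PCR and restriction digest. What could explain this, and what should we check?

The likeliest explanation is that homozygotes die before weaning, but genotyping is the quickest thing to exclude. We would expect 11 or 12 among 46, so chance is not a credible explanation.

Please first sequence about ten apparent carriers using primers outside the donor. If the mutation creates the restriction site, incomplete digestion makes homozygotes look heterozygous, so include a fully cuttable control. Roughly three carriers per wild type would suggest miscalling and two would suggest lethality, although 46 pups cannot distinguish those ratios.

If the calls hold, cleavage may be essential, or the substitution may impair folding, function or splicing. Check the mutant transcript in carriers and test the mutant protein's function in cells, although a pass does not prove it works in the animal. Compare with any published knockouts of both the substrate and the protease. A viable substrate knockout would raise suspicion of a harmful uncleaved protein or a linked editing error. An independent founder line, long-range PCR and a donor copy number assay help address the latter.

To time the loss, genotype at E18.5 and collect any dead newborns. If homozygotes are already missing, move back to about E12.5, then earlier.

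Send us your genotype counts, litter sizes and gel images. An editing error calls for another founder, a damaged protein for a gentler substitution, and essential cleavage for a conditional allele. If two adjacent basic residues were replaced, the gentler version to try is glutamine at only the arginine just before the cut.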